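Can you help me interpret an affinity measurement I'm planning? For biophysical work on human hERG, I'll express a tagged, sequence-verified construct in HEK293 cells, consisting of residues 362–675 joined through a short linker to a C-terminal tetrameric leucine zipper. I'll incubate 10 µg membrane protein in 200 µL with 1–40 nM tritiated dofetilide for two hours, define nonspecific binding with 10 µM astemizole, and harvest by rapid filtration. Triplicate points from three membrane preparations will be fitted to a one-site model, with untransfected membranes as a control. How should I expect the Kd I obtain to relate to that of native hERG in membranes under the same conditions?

I would expect a Kd close to that of full-length hERG, probably within a few-fold and roughly in the range of several to a few tens of nanomolar, depending on your buffer.

The main question is whether removing most of the protein removes anything dofetilide needs. Residues 362–675 retain the whole membrane region, including the voltage sensor, selectivity filter and S6 helix. Dofetilide binds in the central cavity, where its affinity depends on Thr623, Ser624 and Val625 below the filter and on Tyr652 and Phe656 in S6. All of these are present. The site only forms in a tetramer, and the zipper is there to replace the assembly role of the missing C terminus.

The deleted PAS and cyclic nucleotide-binding homology domains could still act indirectly, because high-affinity binding depends on the channel opening and inactivating. However, their most prominent gating effect is on the rate of closing after repolarisation. Isolated membranes have essentially no voltage across them, so both proteins should spend most of their time in the open and inactivated states that bind the drug. A large shift would require the zipper to hold the gate shut or distort the pore. That is possible near the end of S6, but the linker makes it less likely. Poor folding of some of the protein would mainly lower Bmax, since those molecules would contribute no high-affinity sites.

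The assay itself is suitable. At a rough expression level of 1–5 pmol/mg, you would have 0.05–0.25 nM sites, so ligand depletion will be small, and 1–40 nM should span the expected Kd. Untransfected membranes should show little specific binding.

Report the value as the construct's Kd and expect it to approximate the native one. If you need an exact ratio, run full-length membranes alongside in the same buffer.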